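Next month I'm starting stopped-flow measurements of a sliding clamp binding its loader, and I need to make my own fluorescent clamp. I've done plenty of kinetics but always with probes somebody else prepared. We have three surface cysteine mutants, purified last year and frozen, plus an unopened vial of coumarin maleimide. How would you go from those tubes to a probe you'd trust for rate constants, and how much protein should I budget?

I would label all three on a small scale, then scale up whichever gives the best signal while behaving like wild type. Budget about 1 mg of each for screening and 5 mg of the winner, allowing for losing half.

1. Thaw, spin and check oligomeric state by gel filtration. Stored cysteine mutants can form disulfide dimers that TCEP sometimes fails to split, so reduce with 10 mM DTT for 30 minutes and confirm each runs as monomer on a nonreducing SDS gel. Desalt thoroughly into degassed HEPES, pH 7.2, with 150 mM NaCl and 1 mM EDTA, and label immediately.
2. Dissolve the dye at 10 mM in dry DMSO and freeze aliquots. Add a fivefold excess to 50 µM subunits for one to two hours at room temperature in the dark. Include the parent protein to detect labeling of native cysteines. If labeling is poor, recheck reduction and DTT removal, since going overnight can label lysines.
3. Quench with DTT, remove dye by gel filtration, and freeze single-use aliquots.
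4. Aim for about one dye per subunit, correcting A280 for the dye, and confirm by intact mass. Verify the winner's site by peptide mapping, since a mislabeled probe can still bind.
5. Compare fluorescence with and without loader and ATP, ideally finding a change of 20% or more. If none responds, try anisotropy or FRET.
6. Check loader ATPase stimulation and compete with unlabeled wild type to confirm similar affinity.
7. In the stopped flow, run a buffer control for bleaching, vary excess loader, and compare koff/kon with the equilibrium Kd, which should agree for one-step binding.

Check your loader supply too, since using it in excess often makes it limiting.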